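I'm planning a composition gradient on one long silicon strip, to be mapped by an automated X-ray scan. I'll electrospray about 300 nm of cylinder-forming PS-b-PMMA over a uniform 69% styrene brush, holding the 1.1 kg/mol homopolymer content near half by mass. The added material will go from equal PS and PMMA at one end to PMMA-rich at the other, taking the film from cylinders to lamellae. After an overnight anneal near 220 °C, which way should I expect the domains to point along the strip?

I should expect well-ordered horizontal cylinders at the first end. In the lamellar stretch, the domains can stand vertically through the whole film, though some compositions may give mixed orientations. The neat copolymer rules would mislead me here, since they put vertical cylinders near 70% styrene and vertical lamellae at 55–60%. Each spot on my strip is still a thick electrosprayed film rich in very short homopolymer.

First I'll mark the positions and collect GISAXS patterns with the beam running across the strip, so that its long footprint stays within one composition. I'll assign morphology and orientation from each pattern without letting the fitting script assume vertical cylinders. Then I'll cleave at a cylinder position and at several lamellar positions for SEM. Those edges matter most, because they show whether an orientation persists down to the brush.

It will be tempting to blame the homopolymer for the flat cylinders, but that is only a possible cause, and my strip contains no neat region. To test it, I'll spray two extra pieces with the same brush and thickness. One will be neat, and the other will contain copolymer, PS and PMMA at 2:1:1 by mass. My planned anneal would leave the neat film poorly ordered, so I'll heat the pair together until it orders, probably hotter and longer, then image both tops and cleaved edges.

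Upright neat cylinders beside flat blend cylinders would mean that blending changes the preference. Two flat films would mean that my surfaces or process already favor it, and two upright films would mean that the usual rule holds there. A neat film still random inside would settle nothing. I'll tie the answer to that anneal, since temperature can affect orientation.

For later samples that need vertical domains, I'll keep this brush only at compositions whose cross sections are vertical all the way through.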